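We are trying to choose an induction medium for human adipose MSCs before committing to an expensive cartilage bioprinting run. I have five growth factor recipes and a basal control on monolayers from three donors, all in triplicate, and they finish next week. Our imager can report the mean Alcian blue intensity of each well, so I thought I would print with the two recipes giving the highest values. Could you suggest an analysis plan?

Choose the recipes that put blue matrix outside the cells. Induced MSCs can stain intensely within their cell bodies and still make little cartilage in 3D, so mean intensity could reward the wrong medium. Your basal wells cannot correct for cellular staining that a recipe induces, and intensity per cell still contains it.

1. Stain at pH 1 and ask a labmate to conceal the recipe names. Postpone any extraction until imaging is complete.
2. Capture preset positions in every well at 10× and 20×, each in brightfield and phase contrast.
3. Decide where the colour sits, as everything else depends on this. Call a field intracellular if blue stops at the cell borders, extracellular if it lies between and past them, mixed if both occur, and otherwise unstained. Set dense nodules aside as unresolved unless you see matrix at their edges.
4. For each donor and recipe, calculate the fraction of fields that are extracellular or mixed, then subtract that donor's basal fraction.
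5. Drop recipes with no reproducible gain, even if their wells are the darkest. Order the remainder, donor by donor, and regard gaps within replicate scatter as ties.
6. With any spare cells, measure COL2A1 and SOX9 relative to a single calibrator for all samples. A steep rise from almost nothing can still mean very little transcript.
7. Make a small set of constructs with your two choices and, if possible, one discarded recipe. At day 28, look for safranin O staining and type II collagen protein, as well as unwanted type I collagen and mineralisation.

Please complete that pilot before the full print. The approach comes from sparse, qualitative observations of equine cells from different tissues, and the field score is unvalidated. It may flag a falsely promising recipe, but it has not been shown to rank media for human cells.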